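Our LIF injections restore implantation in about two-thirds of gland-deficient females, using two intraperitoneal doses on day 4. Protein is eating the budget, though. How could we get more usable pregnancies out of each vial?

Try a single injection late on the morning of day 4, around the natural LIF peak, since that could halve your use. Compare it with your current regimen in five or six females each, then try halving the amount. Judge by pregnancies per microgram at the stage you need, because glandless uteri can implant and still resorb later.

Avoid wasting doses on nonpregnant females by using proven studs and injecting only those with clear plugs. Flush the failures, since no blastocysts suggests that LIF wasn't the problem. Freeze single-use aliquots at −80°C with 0.1% BSA in low-binding tubes, and use fixed-needle insulin syringes to cut dead volume.

If both doses prove necessary, get a bulk quote or have a protein core make low-endotoxin LIF in E. coli, as glycosylation isn't needed.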